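Microscopists naturally expect silica nanoparticles that are well dispersed in medium to stay separate on cells. Without serum, however, they can form large clumps, probably for want of a protective protein coat, and even a tiny fluorescent spot may hold several. Any tally of objects falls short when its units can bunch together.

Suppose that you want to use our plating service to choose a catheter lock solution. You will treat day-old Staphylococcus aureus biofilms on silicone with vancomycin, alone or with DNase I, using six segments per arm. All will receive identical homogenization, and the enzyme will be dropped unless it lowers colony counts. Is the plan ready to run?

Your decision rests on counting objects whose contents may differ between arms, and smaller bunches give more objects from the same population. A colony, like a spot, can represent one unit or many. DNase I probably raises colonies per living cell by splitting aggregates that homogenization leaves intact. Extra killing could then produce equal or higher counts, and you would discard a useful ingredient.

Please add vehicle and enzyme-only arms before booking. A rise with enzyme alone suggests dispersal, but inspect the homogenates under a microscope either way. Whereas serum prevents large silica clumps, your clusters grow with the biofilm and must be separated afterwards. If clumping differs, wash out the vancomycin and pilot mild sonication on half of each sample. Counts should plateau, a dispersed control should remain unharmed, and particle sizes should match across arms before you judge the enzyme.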